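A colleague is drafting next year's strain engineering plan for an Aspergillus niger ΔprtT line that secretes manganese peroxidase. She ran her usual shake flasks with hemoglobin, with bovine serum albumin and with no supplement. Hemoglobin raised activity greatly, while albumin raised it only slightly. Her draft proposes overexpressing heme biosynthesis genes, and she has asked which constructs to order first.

The order should wait, because these flasks do not establish heme limitation. Albumin gives little of hemoglobin's benefit, whereas heme-free soy or milk can give all of it, even without prtT. She should compare 5 g/L soy protein and 7.5 g/L skim milk with dose-matched filtered hemoglobin and plain medium, sampling daily for four days. If either matches hemoglobin's gain, added heme is unnecessary. Laboratories report mixed results, so she should also test fresh hemin, alone and with protein. It may do nothing, and heme constructs deserve priority only if it helps.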